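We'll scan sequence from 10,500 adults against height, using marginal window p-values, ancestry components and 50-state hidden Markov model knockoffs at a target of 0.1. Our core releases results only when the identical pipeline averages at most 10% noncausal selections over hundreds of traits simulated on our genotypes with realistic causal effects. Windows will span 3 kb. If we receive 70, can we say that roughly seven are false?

Height raises immediate fears of stratification, but you are already adjusting for ancestry. The other issue is that linked candidates tested individually share signal, which flatters null ones if their controls get a smaller share. Probably for that reason, your generator and score can exceed the target for common and rare variants, and I would often recommend sequential regression knockoffs.

For that to spoil your estimate, though, it must inflate errors with your genotypes and your pipeline. The core's release condition tests precisely this, using traits with real signal available to share. Any list that reaches you will come from a generator and score that have passed together.

So multiply 0.1 by 70 as usual, and report about seven false windows as a rough expectation.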